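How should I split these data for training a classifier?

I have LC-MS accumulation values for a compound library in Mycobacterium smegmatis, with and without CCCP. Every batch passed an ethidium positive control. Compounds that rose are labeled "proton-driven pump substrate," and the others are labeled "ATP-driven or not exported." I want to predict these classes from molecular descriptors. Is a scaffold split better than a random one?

Best answer: Use a scaffold split, but repair the labels first. Your second class may contain substrates of proton-driven pumps, because passing the ethidium control does not guarantee a CCCP response for other molecules. There is too little evidence to guess the error rate. At present, your model can learn only "CCCP response detected" versus "not detected."

Mechanistic labels need bench work on a representative subset. Have someone deplete transporters from different families by CRISPR interference for 18–24 hours, then fix half of each culture for an hour with 4% paraformaldehyde. Controls must show that fixation stops transport while preserving known wall defects.

Using signals corrected by internal standard, compute A = pellet / (initial medium × optical density). Then take A(depleted) / A(undepleted), keeping live and fixed samples apart. A reproducible rise confined to live cells suggests efflux, and one shared with fixed cells suggests altered permeability. Assign "efflux supported" when restoring active transporter lowers accumulation and a similarly expressed inactive mutant fails to.

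Leave compounds without a knockdown effect unresolved, since redundant pumps can cover for each other. Do likewise where uptake or breakdown depends on metabolism.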